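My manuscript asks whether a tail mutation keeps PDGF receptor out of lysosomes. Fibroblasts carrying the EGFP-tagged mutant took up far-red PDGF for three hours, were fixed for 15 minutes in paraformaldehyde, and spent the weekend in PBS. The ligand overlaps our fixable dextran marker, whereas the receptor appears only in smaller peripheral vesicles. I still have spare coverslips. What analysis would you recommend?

Ordinarily you would calculate colocalization, but that assumes lysosomal EGFP is visible. It may remain dark even after fixation and a weekend in PBS. Trapped acid is a plausible, unverified reason.

Use your spares to find out. Permeabilize some at room temperature for 20 minutes using 0.25 mg/mL saponin in neutral PBS, leaving the rest untreated. Acquire everything identically in neutral buffer, subtract background, and compare EGFP within dextran-defined lysosomes. A gain means the mutant's tag reaches them after all. Otherwise, check with antibody staining and protease inhibition before claiming exclusion.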